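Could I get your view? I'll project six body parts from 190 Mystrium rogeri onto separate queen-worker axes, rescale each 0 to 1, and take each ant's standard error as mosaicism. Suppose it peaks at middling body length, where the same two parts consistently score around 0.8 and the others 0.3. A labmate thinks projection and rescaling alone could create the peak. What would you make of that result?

I'll start with what the procedure would do if there were no mosaicism, so that all six parts of each ant were the same fraction of the way from worker to queen. Projection and rescaling are linear, so each score would be a straight-line function of that shared fraction. Such lines can be offset, diverge or cross, but they cannot agree at both ends and bow apart in the middle. It is true that bounded scores have more room to disagree near 0.5, so noisier intermediate ants could produce a hump. But noise would change which parts score high from ant to ant, whereas here the same two consistently do.

Next I wonder whether the calibrations really cancel, since each part has its own axis and extremes. An outlier or weak caste separation could compress or shift one part's scores. To explain this result, though, the mismatch would have to reach half the scale in middling ants and then fade in small and large ones, which a fixed shift or stretch cannot do. Mixing lengths with areas could add some curvature, but a gap of 0.5 is far more than I'd expect over the size range of workers and queens. Anchoring each axis on the worker and queen means would be an easy confirmation.

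So I'd read the peak as real, structured mosaicism: middling ants combine two fairly queen-like parts with four fairly worker-like ones, giving a standard error of about 0.11. Assuming queens are the larger caste, those two parts make their transition at smaller body sizes, consistent with different developmental thresholds, although morphology alone doesn't establish the mechanism. I'd show your labmate all six scores plotted against body length, because the standard error discards which parts are high, and that consistency is your strongest evidence.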